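Morphology number can stay flat while fungal pellets partly recover

In at least one Aspergillus niger mutant with a doxycycline-controlled gene affecting hyphal growth, morphology number (MN) stays similarly below the parent's across inducer doses in shake flasks. Yet at higher doses, pellets become larger and rounder, and the pelleted share of fungal area returns to about the parental level. Solidity, which measures how fully a pellet fills its convex outline, falls further below the parent's. Ranking doses on MN would miss this recovery, and ranking on solidity would reverse the order. Recovery is partial, since pellets remain more elongated than the parent's even at 20 µg/mL doxycycline.

MN, a shape score that reaches 1 for a smooth circle, combines measurements that can offset each other. Lower aspect ratio (length divided by width) raises it, lower solidity reduces it, and uniform changes in size cancel out.

At low doses, reduced solidity accompanies a defective surface of short, overbranched hyphae. The likely explanation for the further fall is that near-normal surface hyphae return in patches and make the outline ragged. Such patches are visible at higher doses, although lobed or fused pellet cores, a real defect, could also contribute.

By default, compare diameter, area, aspect ratio and solidity separately, alongside MN, across doses and against the parent at the same dose. This reveals the response that MN misses, but does not settle what lower solidity means. Inspecting pellet edges is a workable aid, though its reliability in separating outgrowth from damage is unproven.

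If solidity and aspect ratio fall together, check your existing images. With labels hidden, view about 20 correctly outlined pellets per dose from both mutant and parent. Digitally trim the hyphal fringe, using one setting that spares the cores, and remeasure solidity. If the fringe looks more like the parent's where solidity fell, and trimming removes the fall, treat it as outgrowth and leave solidity out of the ranking. If the fringe looks worse or the fall persists, count it as a defect.

MN still distinguishes this mutant from its parent, and distinguishes the parent's protein and citric acid production cultures. Whether it hides recovery with other genes, species or culture conditions is unproven, so read the separate measurements there too.

To choose a dose, first try ranking on closeness to the parent in diameter, aspect ratio and pelleted share, accepting that high doses may tie. Look at the images before rejecting any dose for lower solidity.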